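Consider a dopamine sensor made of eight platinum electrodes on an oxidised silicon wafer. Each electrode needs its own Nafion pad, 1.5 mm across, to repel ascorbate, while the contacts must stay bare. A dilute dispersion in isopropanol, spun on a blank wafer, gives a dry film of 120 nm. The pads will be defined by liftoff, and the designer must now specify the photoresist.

The usual choice is 1–2 µm of resist, about ten times the film, but this compares the wall with the wrong thickness. Nafion arrives as a liquid, and wet thickness ≈ dry thickness ÷ solids volume fraction. At 0.3% by volume, 120 nm implies 40 µm of dispersion. A low wall stays submerged until late in drying, favouring a continuous sheet that can tear pads away.

**Start with 15–20 µm of resist**, such as AZ 4620. Tall walls should emerge while the liquid can still divide into separate pools.

After developing the openings, mix one part 5% Nafion with five parts isopropanol. Spin at 750–1000 rpm for 3–10 seconds, and cure in a convection oven at 120 °C for 20 minutes. Establish stripping conditions for the baked resist on a coupon carrying the smallest pads. Measure thickness within those pads, since wells may hold extra liquid, and inspect for rims, bridges and losses.

This advice rests on one laboratory's experience at millimetre scale and above. The mechanism is plausible, but thin resist has not been proven to fail.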